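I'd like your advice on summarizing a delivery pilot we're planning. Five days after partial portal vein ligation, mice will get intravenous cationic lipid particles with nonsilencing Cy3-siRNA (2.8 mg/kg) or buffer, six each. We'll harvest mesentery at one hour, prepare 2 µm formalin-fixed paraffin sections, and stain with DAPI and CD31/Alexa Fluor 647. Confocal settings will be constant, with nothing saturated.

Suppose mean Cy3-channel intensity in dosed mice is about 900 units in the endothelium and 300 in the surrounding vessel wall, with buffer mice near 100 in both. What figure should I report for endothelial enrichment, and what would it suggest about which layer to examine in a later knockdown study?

Formalin-fixed vessels do autofluoresce in the Cy3 channel, but your buffer mice measure that directly. It is about 100 units in both layers, well below either dosed value, and with constant, unsaturated settings you can simply subtract it. That leaves 800 units in the endothelium and 200 in the surrounding wall, whereas the raw ratio of 3 would understate the contrast. Calculate the corrected ratio for each dosed mouse and give the mean and confidence interval across the six.

Report about fourfold endothelial enrichment of background-subtracted Cy3 signal over the surrounding wall at one hour, and make the CD31-positive endothelium the layer you examine for knockdown.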